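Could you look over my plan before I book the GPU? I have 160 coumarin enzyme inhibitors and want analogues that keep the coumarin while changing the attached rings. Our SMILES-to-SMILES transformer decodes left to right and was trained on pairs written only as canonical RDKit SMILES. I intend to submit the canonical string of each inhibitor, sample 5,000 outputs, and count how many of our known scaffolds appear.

Go ahead with canonical inputs. Writing the core first is useful when a model has learned from randomised, aligned pairs, which appear to teach it to retain the opening and alter the rest. Yours has seen only canonical strings, so reordered ones would be unfamiliar and could reduce recall. Canonicalise with the same RDKit settings used in training and sample as planned. Extract Bemis–Murcko scaffolds, calculate the fraction of known ones recovered per inhibitor with its own left out of both counts, and average across inhibitors.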